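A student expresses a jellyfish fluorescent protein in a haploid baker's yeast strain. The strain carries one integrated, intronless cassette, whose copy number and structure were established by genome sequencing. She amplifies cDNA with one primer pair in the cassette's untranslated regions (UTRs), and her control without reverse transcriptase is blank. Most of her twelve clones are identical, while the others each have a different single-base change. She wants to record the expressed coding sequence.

Start with how a clone gets onto the plate. A transcript is reverse transcribed, amplified and then sampled. If two forms have abundances A and B, and are amplified by overall factors a and b, the first makes up this fraction of the product:

f = Aa/(Aa + Bb).

Clone counts estimate f, which reflects transcript abundance only when a and b are similar. Duplicated first exons with different 5′ UTRs can make those factors very unequal, even in a genetically uniform line. The forward primer can then determine the majority.

The chance of missing a form among n clones is (1−f)^n, so 95% detection requires n = ln(0.05)/ln(1−f), or 29 clones at 10%. Neither increasing n nor repeating the PCR changes a or b. Moving the primer can.

The procedure for an uncharacterized locus follows from this. Search the reference for extra exons, including far upstream. Amplify every line with two non-overlapping 5′ UTR primers, one near the start codon and one farther out, each paired separately with a common 3′ UTR primer. Keep tissues separate, clone all sizes, and tally about twelve clones per reaction. Group them by UTR and coding sequence, checking singletons across reactions. If the primers disagree, or an alternative other than a splice variant recurs, sequence the locus and its upstream region and report each form with its copy or allele. Predominance calls for 5′ RACE, copy presence for specific genomic PCR with absences confirmed by sequencing, and suspected inactivity for complementation.

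This yeast, however, has one intronless cassette. There is no second first exon, so B = 0 and f = 1 whatever the primer's efficiency, apart from copying errors. Such errors account for the isolated changes. The student's single primer pair is sufficient, and she should record the majority sequence.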